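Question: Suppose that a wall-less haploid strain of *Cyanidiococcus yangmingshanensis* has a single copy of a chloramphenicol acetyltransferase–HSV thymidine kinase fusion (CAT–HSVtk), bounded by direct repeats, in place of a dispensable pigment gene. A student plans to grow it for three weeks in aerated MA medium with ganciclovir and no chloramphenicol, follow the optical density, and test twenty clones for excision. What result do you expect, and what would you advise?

Model answer: A second copy of the marker might seem likely to mask excision, but this strain is haploid and has just one.

The weak point is the assumption that a familiar marker confers its familiar drug sensitivity in this particular host. Such sensitivity can differ even between related genera. Since recombination between repeats is rare, the method succeeds only if the unchanged majority is suppressed. Otherwise, a culture can grow well while hardly being enriched at all.

The direction of the difference has to be known, since it cannot be deduced and its cause is unresolved. Ganciclovir is effective in *Galdieria partita*, but only slightly inhibits *Cyanidiococcus* expressing CAT–HSVtk. Optical density should therefore rise almost as it would without drug, and most or all of the twenty clones should retain the cassette. The student could mistake the growth for abundant excision.

I would advise using 5-fluoro-2′-deoxyuridine at 10 µg/mL. HSVtk converts it into an inhibitor of thymidylate synthase. The marked strain and wild type should each be grown with and without it, with twofold steps around that dose for an untested background. Most treated marked cells should die within seven days while wild type survives. The apparently dead culture must be kept until recombinants grow out, at roughly day 21. Clones should then be checked by flanking and cassette-specific PCR and for restored chloramphenicol sensitivity, because a kinase mutation could also permit survival.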